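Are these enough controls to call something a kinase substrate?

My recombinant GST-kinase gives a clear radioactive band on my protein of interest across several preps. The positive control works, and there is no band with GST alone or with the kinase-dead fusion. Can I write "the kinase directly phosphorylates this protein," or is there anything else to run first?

Run the kinase without its GST first. At present you can say that the fusion preparation phosphorylates your protein and that you have not tested whether the tag is required.

Fusions can pick up substrates while their normal activity stays unchanged. The reason is unsettled, and there is too little evidence to say how often it happens. Your controls would all pass regardless: GST alone has no kinase attached, the dead fusion cannot phosphorylate anything, and the positive control just shows that the enzyme works.

Take one prep, cleave half, and put the remainder through a mock digest. Get rid of the protease and loose GST, then check a stained gel. Bring in a His or FLAG construct as well. Test every version against your protein and the control substrate in one experiment, keeping molarities, timing and exposure equal and staying in the linear range.

Compare your protein's signal divided by the control's, after background subtraction. If that barely changes, use your sentence and add "in vitro." If only your band goes, report that it depends on the tagged preparation. If both go, suspect enzyme damage.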